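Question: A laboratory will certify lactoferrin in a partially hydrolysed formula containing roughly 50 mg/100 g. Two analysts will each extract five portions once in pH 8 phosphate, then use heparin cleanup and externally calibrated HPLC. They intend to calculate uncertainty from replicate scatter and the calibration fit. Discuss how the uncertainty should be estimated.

Model answer: Neither proposed term measures how much analyte survives preparation. Incomplete release or capture removes a similar fraction from every portion, leaving precision and linearity apparently excellent.

Here, lactoferrin left in the residue or passing through the heparin would produce a narrow interval around too low a value. Although plain phosphate is often adequate, laboratories disagree on this kind of formula, and about half can go missing. The cause has not been established.

The analysts must first measure spike recovery in their product, starting with two warm phosphate extractions. If it is under 90%, they should use phosphate at pH 6.0 with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. One laboratory's evidence favours all four together, with poorer recovery at higher pH. Below 100 mg/100 g, two or three extractions may still be needed. They should then estimate precision with the final procedure, and include the uncertainty of its measured recovery.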